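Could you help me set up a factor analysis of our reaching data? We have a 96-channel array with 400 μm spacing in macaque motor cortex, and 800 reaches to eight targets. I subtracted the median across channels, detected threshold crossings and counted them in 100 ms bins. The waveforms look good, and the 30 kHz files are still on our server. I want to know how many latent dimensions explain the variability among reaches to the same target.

Check detection first. Background voltage that survives median subtraction can trigger separate electrodes together despite good waveforms, inflating correlations that your model will turn into factors. Compare coincidences within ±0.5 ms with chance, the partner's rate × 1 ms.

If the excess is widespread, whiten the filtered, median-subtracted voltages using W = (C + εI)^(−1/2), where C is their channel covariance and ε a small stabilizer. Mask whitened events beyond 3σ, re-estimate C from the remaining unwhitened samples, and apply the new W throughout. Redetect, starting at −6σ. Fit factors once coincidences approach chance.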